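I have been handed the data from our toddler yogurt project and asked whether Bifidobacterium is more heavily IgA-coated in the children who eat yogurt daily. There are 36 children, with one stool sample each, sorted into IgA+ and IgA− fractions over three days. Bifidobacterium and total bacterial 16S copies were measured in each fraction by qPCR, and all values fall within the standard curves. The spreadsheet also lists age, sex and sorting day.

My first thought is whether the two fractions were measured on an equal footing. With amplicon sequencing, a gap in raw read totals between partners can influence the coating score even after rarefaction, possibly because the shallower library loses rare variants. For such data I would record the log ratio of those totals and include it as a covariate.

These numbers come from qPCR, however. There are no libraries or read depths, and the target was quantifiable in every tube. That concern does not apply, so an ordinary enrichment comparison will do.

I will divide Bifidobacterium copies by total copies in each fraction to obtain pos and neg, then take log2(pos/neg) for each child. With no zeros, I need no pseudocount. After the routine look at blanks, amplification efficiencies and replicate agreement, I will fit enrichment ~ yogurt + sorting_day + age + sex.

I will report the yogurt coefficient with an interval from resampling children. A positive value would mean stronger enrichment in the coated fraction among daily eaters.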